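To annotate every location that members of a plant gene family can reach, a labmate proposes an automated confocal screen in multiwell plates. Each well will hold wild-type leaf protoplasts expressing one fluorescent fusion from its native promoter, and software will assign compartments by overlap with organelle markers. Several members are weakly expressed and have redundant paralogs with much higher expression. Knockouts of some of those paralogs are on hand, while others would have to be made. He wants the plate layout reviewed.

The layout needs more wells for the weakly expressed members. Software can assign only the signal that is there, and an abundant paralog can keep a whole compartment blank. BOLA1-GFP at native expression marks only plastids in wild-type Arabidopsis leaf protoplasts, but marks mitochondria as well without BOLA4 or under a strong promoter. Whether his pairs follow suit is something the screen should check.

Wherever a paralog knockout is on hand, he should run the native-promoter fusion in knockout and wild-type wells, plus a strong-promoter fusion in wild type. Where a knockout would have to be made, he should try the strong promoter first.

Each plate needs tagged-paralog controls and marker-only wells for thresholds. He should lock the exposure across genotypes at a level suited to the faint compartment, and score the fraction of positive cells from single sections. Knockout-specific hits need add-back or a second allele, and a transcript measurement.

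Neither added test establishes a protein's normal distribution. I would approve the expanded layout, provided that every annotation carries the promoter and genotype that revealed it.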